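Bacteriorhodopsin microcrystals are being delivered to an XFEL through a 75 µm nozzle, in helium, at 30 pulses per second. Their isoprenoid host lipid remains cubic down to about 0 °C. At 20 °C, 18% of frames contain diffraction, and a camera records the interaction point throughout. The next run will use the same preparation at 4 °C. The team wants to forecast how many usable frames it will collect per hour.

Each pulse samples a column of lipid. With randomly scattered crystals averaging λ per column, the chance of at least one is H = 1 − exp(−λ). Thus the warm λ is 0.20.

That mean scales with stream diameter, which the nozzle alone does not determine. Cold, stiff cubic phase can extrude wider and grow lumps under pulses that would sever a warm stream. Measure dozens of diameters at each temperature with the beam on, and call the cold-to-warm ratio of their means r. The cold count becomes rλ.

It follows that hits occur with probability 1 − exp(−rλ) and single crystals with probability rλexp(−rλ). Dividing the second by the first approximates the fraction of hits that index.

For an illustrative r of 2, hits reach 33%, while their single-crystal share falls from 90% to about 81%. Usable frames nevertheless rise from 16% to 27% of the 108,000 hourly shots, or about 29,000. This yield peaks at rλ = 1, corresponding to 63% hits.

The model is approximate and lightly tested, so correct the forecast with a few minutes of cold data.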